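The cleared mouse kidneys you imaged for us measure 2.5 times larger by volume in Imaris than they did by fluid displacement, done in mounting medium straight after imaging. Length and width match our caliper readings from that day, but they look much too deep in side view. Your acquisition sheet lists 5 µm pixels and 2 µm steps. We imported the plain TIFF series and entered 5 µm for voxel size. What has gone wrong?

The Z spacing was entered as 5 µm when your planes are 2 µm apart. That stretches depth, and therefore volume, by exactly 2.5 while leaving length and width correct.

In Imaris, open Edit, then Image Properties, and set the voxel size to X = 5, Y = 5 and Z = 2 µm. Nothing needs reimaging. You can divide existing volumes by 2.5 for a quick check, but rebuild your surfaces and spots for the final analysis, since smoothing, areas, distances and shapes are also affected.

The side view should now look right, and the volumes should be close to your displacement values. Plain TIFF series often lack reliable spacing metadata, so check all three dimensions on every import.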